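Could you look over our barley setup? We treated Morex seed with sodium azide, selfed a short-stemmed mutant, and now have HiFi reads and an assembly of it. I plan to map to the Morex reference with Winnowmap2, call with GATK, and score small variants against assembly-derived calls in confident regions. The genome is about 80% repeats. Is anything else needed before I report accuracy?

A quick benchmark can blame the caller for false SNVs that really come from confidently misplaced reads whose source is absent from the reference. In divergent plants, that can outweigh polyploidy, and it warrants starting with minimap2 and filtering simulated reads by origin. Your mutant, however, is Morex mapped to Morex, and azide mainly causes point mutations, so its reads have somewhere correct to go. Proceed as planned. Use ploidy 2, remove calls below quality by depth 2 (5 for single-base indels), and report precision, recall and F1 for SNVs and indels separately.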